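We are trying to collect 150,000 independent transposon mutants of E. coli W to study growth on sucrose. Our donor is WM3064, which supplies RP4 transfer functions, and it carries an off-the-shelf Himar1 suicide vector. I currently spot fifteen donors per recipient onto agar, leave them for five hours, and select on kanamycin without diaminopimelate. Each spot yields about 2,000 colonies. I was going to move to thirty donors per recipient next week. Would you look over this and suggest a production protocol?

Hold off on the extra donors, because they may already be costing you mutants. Natural RP4 makes its new host resistant to further mating through entry exclusion. Your vector lacks that function, so recipients can be engaged repeatedly until they die, which is called lethal zygosis.

1. Build a version carrying the RP4 exclusion gene trbK. This is the main change and takes only a few hundred bases, including a promoter and ribosome-binding site active in strain W. The cassette has to enter the recipient on the transferred DNA to do any good.

2. Place it between the transposon ends, where it is known to work. It will remain in every mutant and could alter fitness or later RP4 matings. If your sucrose assays need neutral insertions, compare a backbone version too. That should protect only temporarily, and it has not been shown to work.

3. Check the vector against your strain's restriction systems and CRISPR spacers. Remove or methylate restriction sites and eliminate spacer matches. A cell that destroys the DNA makes no TrbK and stays exposed.

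4. Set up the original and modified vectors at 1:1, 10:1 and your proposed 30:1, with three spots each. Use the same recipient number and five-hour incubation throughout, and include spots without donors.

5. Plate without diaminopimelate, both with and without kanamycin. Survival is the count without kanamycin divided by the corresponding donor-free count. If it declines as donors increase and trbK restores it, you have evidence of lethal zygosis. Choose by resistant colonies per spot, since the resistant percentage can look excellent after most cells have died. Editing benefits above 10:1 are unestablished, so use fewer donors or less time if killing continues.

6. With survival secured, adjust transposase expression, as protection may merely stop yield from dropping. Sequence a pilot pool and use its unique insertion count to decide how many spots to prepare.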